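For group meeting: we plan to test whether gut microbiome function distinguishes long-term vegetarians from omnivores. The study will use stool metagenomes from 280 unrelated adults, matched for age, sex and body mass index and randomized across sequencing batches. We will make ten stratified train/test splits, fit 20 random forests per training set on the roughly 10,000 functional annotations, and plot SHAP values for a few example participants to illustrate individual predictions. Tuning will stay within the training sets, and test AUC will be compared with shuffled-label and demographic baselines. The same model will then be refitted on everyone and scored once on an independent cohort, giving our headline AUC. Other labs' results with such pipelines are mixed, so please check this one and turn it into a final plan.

If diet really leaves a functional signature, we need our annotations to capture it, the forests to learn it, and the result to carry over to new people. Long-term diet plausibly affects carbohydrate and amino acid metabolism broadly, so 280 adults give us a reasonable chance even with 10,000 features. Leakage has no obvious route, since participants are unrelated and tuning stays within training sets. Batches are randomized, and matching and the demographic baseline address age, sex and body mass index.

Our ten splits overlap, so their spread will understate uncertainty. That would matter if they supplied the headline, but the independent cohort does. Likewise, correlated annotations can trade importance between forests, making SHAP rankings unstable even when predictions hold steady. We would have to address that if we were naming the functions responsible, but we are only illustrating how a fitted model reached a few predictions.

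The step we know least about is transfer. The independent cohort has to be described by the same annotations, which is already part of applying the same model. Its extraction methods, geography or version of vegetarianism may still differ, and we cannot predict how much performance that will cost. Such differences would most likely lower the AUC, and exposing that loss is the purpose of external testing. Taxonomy or lifestyle could also underlie the separation, but our question is whether function distinguishes the groups, which requires no causal claim. Mixed results elsewhere therefore point to no specific fault here.

We will go ahead as written, running the ten stratified splits with 20 forests each, comparing against both baselines and plotting the illustrative SHAP examples. We will then refit on all 280 participants, score the independent cohort once, and report that AUC whatever it turns out to be.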